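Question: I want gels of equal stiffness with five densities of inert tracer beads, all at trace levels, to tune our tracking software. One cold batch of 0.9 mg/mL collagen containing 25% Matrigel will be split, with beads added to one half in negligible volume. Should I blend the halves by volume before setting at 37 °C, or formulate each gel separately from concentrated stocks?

Best answer: Blending two equally stiff gel formulations can give a weaker product, because each network is diluted and stiffness depends steeply on concentration. Dilute collagen mixed with neat Matrigel, for instance, holds its stiffness at about 25% Matrigel but is softer than both at 50–75%, probably from dilution and lost fibril contacts.

This requires the two solutions to contain different networks, or different amounts of them. Yours come from one batch. Every microlitre you replace brings back the same collagen and Matrigel, so only the bead count changes.

Blend the halves at 0, 25, 50, 75 and 100%, keeping them cold until casting. Separate formulations would just add pipetting.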